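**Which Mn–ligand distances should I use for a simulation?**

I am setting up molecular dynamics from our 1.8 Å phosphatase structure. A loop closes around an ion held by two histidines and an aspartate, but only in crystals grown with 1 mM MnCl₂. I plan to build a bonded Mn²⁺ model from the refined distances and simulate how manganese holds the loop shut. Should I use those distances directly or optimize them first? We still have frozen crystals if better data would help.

Establish what the ion is before doing either. Zinc from labware, reagents or the protein can be the main occupant even when a site appears only with MnCl₂. Your distances could then be averages over two metals, and you would be building that error into the simulation. Refinement can hide this, and so can checking only the manganese edge, where an equal mixture still jumps about threefold.

1. Excite crystals grown with and without MnCl₂ at about 12 keV and record their emission. This tells you which metals are in the sample, though not where.
2. Scan each candidate's edge, including zinc regardless.
3. Collect low-dose anomalous data on one crystal at 6.50, 6.60, 9.60 and 9.70 keV. The last two test for zinc and matter most here. Bracket other candidates too, such as iron at 7.07 and 7.17 keV.
4. Compute anomalous difference maps with the same phases and resolution. Convert each peak to A = f″(S) × site peak / mean sulfur peak, using well-ordered sulfurs. For the four main energies, f″(S) is about 0.8, 0.8, 0.4 and 0.4.
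5. Estimate manganese occupancy as [A(6.60) − A(6.50)]/3.4 and zinc occupancy as [A(9.70) − A(9.60)]/3.4. Weak sulfur peaks and unequal B-factors make both approximate.
6. As a check, grow the same crystal form with 10 µM ZnCl₂ alongside your 1 mM MnCl₂ and see whether zinc's relative signal increases. Millimolar zinc may precipitate the protein.

If good data show a jump only for manganese, use your distances as the starting point for optimization. If both metals jump, report a mixed site, optimize a separate model for each, and do not credit the closed loop to manganese alone. If you cannot collect the data, state that the simulation assumes a provisional assignment. None of these outcomes tells you which metal the enzyme binds in cells.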